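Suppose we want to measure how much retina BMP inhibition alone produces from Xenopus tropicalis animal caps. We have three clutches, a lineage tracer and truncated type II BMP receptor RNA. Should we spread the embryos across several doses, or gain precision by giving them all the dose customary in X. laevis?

The second design equates one blocker's effect with one pathway's contribution. If the blocker reaches another process, replication merely sharpens a biased estimate. In neurons, gadolinium blocks an inward leak but apparently also an opposing current, making the leak look too small.

Here the error would probably run upward. In laevis caps, the receptor can suppress Activin/Nodal–Smad2 signalling while only partly blocking BMP, probably through shared ligands and partners, and losing both favours retina.

Results differ among laboratories, so choose the series and check. Titrate downward, blot both phospho-Smad1/5/8 and phospho-Smad2 at stage 15, and let Smad2 suppression set the ceiling. There may be no selective dose. Also graft with and without Activin/Nodal inhibition, because its benefit is not universal: sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.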